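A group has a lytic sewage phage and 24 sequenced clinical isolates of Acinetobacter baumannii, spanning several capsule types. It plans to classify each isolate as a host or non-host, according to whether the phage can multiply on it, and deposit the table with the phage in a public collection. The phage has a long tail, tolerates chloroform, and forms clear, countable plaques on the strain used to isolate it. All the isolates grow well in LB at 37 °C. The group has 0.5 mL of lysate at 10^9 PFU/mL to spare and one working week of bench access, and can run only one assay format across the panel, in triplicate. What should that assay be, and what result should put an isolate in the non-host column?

Your table will tell strangers whether this phage multiplies on each isolate, so let us ask which observation shows that offspring were made.

Spotting concentrated lysate on a lawn shows only clearing. That can come from killing without replication, or from a capsule-degrading enzyme thinning the lawn. Diluting to single plaques removes those false positives, which is why it is the usual choice.

But scoring by plaques assumes that every productive infection spreads visibly through agar. That holds on the isolation strain, where the phage was picked for doing so. Across several capsule types, slow adsorption or small bursts could allow multiplication without visible plaques, and you would deposit false negatives. Growth curves have a similar weakness, since a culture can stay turbid while releasing phage.

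We can instead let the phage grow on each isolate in broth, then count the offspring on the strain where plaques are reliable. Would surviving bacteria spoil those counts? Chloroform kills them, and your phage tolerates it. Poor growth should not mislead us, since every isolate thrives in LB. Leftover inoculum is accounted for by measuring the increase. Supplies and time also suffice, because seventy-two small cultures need under ten microlitres of lysate altogether, and spotted titrations fit within the week.

Run that amplification assay in triplicate. Add 10^5 PFU to one millilitre of each early exponential culture, shake overnight at 37 °C, treat with chloroform, clarify, and titrate on the isolation strain. Include two controls, phage in cell-free LB as the baseline and phage on the isolation strain as the positive. Call an isolate a non-host when none of its three replicates exceeds the baseline by more than threefold, a reasonable allowance for counting error, and state those conditions in the deposit. I am confident in this choice, although extremely weak multiplication could still escape detection.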